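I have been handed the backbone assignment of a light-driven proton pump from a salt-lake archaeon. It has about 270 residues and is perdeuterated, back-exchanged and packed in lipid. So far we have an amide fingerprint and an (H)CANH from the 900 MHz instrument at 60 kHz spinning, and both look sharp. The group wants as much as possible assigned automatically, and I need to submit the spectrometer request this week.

Ordinarily I would book the six 3Ds that match CA, CO and CB, but at this length they might assign only a quarter of the protein. Wherever amides coincide, I cannot tell which carbons belong together, and each carbon shift will fit several neighbors.

My request must therefore cover eight spectra. If short trials show enough signal, the extra two will be the 4Ds (H)COCANH and (H)(CO)CACONH, which put CO and CA into a single peak for matching. My alternative is (H)N(CA)(CO)NH with (H)N(CO)(CA)NH, two 3Ds that give me the nitrogen on either side without carbon matching. I can hope for about twice the coverage from either complete pair, and I doubt that recording both would repay the time.

That estimate has a narrow basis and may not carry over to a helical pump. I will feed FLYA subsets of the peak lists, move to manual work when the gains flatten, and inspect every stretch it proposes. Buried amides that never exchanged will stay invisible whichever pair I choose.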